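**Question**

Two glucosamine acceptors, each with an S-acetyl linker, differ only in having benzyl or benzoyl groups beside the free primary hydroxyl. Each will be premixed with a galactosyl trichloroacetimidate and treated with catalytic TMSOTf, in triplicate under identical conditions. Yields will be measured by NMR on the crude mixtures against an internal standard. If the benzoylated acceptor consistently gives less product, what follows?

**Model answer**

Unequal losses during purification can be dismissed, since the crude mixtures are assayed.

Both partners are present during activation, which causes trouble when an activator also recognises a group on the acceptor. Thioester acceptors premixed with thioglycosides can give almost no product, probably because the sulfur-seeking promoter attacks the linker. There, the donor should be activated first.

That problem requires a thiophilic promoter, however, and this experiment contains none. An imidate is activated at nitrogen by catalytic acid, so the linker faces no iodinating or sulfenylating agent.

The ordinary reading therefore stands. Under these conditions the benzoylated compound is the poorer acceptor, consistent with electron-withdrawing esters weakening its hydroxyl as a nucleophile. Run the premixed couplings as planned, and report the mean yields with their spread.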